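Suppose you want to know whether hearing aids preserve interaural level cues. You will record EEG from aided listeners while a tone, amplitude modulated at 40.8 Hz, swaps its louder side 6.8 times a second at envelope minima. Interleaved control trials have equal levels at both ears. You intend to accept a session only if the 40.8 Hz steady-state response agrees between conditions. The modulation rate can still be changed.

**Must good recordings agree?**

No. Switching interaural phase at these rates raises the average response despite identical envelopes. Level switching might also shift it, up or down.

**What produces the increase with phase switching?**

The switching response's sixth harmonic (6 × 6.8 = 40.8 Hz) may add to the envelope response, or interaural phase may alter that response directly.

**What should you do?**

Pilot 81.6 Hz modulation, where phase switching makes no detectable difference. Adopt it if your responses agree and clearly exceed noise, and compare noise and rejection rates before discarding any session.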